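Why would a muscle with plenty of glucose fail to build extra protein? I've been reading that mouse muscle stretched in simple buffer turns on growth signalling with no detectable rise in synthesis, whereas complete medium supports both. Possibly a nutrient is missing, though nobody knows which. What I take from it is that covering energy needs can leave other needs unmet, with nothing to announce the fact.

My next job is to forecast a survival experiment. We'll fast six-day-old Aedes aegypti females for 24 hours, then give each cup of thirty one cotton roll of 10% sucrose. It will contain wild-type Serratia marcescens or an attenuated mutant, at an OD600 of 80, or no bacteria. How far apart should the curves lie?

Again I see energy supplied and everything else assumed. Any shortfall will drag performance down and look like biology. The roll is my muscle bath, survival is my synthesis, and the likely shortfall is water, since only the controls get a clean drink. I expect both infected groups to die early, the wild type's hosts first.

The muscle can't tell me the sizes, which are particular to this system. Water can add roughly three days with wild type but twelve with an attenuated mutant. So our curves would probably lie too close, and I'd overrate the mutant's harm. Whether avoidance, gut damage or reinfection is behind this remains open.

I can't just enrich the diet, since clean sugar would compete with the dose. I'll give every group a separate roll of sterile water, replaced daily, and keep same-cohort cups without water for comparison. At 24 to 48 hours I'll plate six guts per group, wanting at least four positive in exposed groups and none in controls. Then I'll calculate each treatment's median survival with water minus that without.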